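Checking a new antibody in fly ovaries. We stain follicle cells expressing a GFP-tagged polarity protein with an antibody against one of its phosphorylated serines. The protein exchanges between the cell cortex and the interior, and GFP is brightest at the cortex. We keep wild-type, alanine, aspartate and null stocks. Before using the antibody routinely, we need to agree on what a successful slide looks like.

GFP reports all the protein, whereas the antibody reports only the phosphorylated fraction, which may exist briefly elsewhere.

1. Blot wild-type, phosphatase-treated, alanine and aspartate proteins, because only some antibodies recognize aspartate.
2. If aspartate binds while alanine and dephosphorylated protein stay blank, try it as the positive staining control. Phosphatases cannot erase its epitope.
3. Stain wild type with and without a treatment that traps the protein internally, because accumulation can reveal the phosphorylated pool. Treat nulls identically to expose background.
4. Score cortex and interior separately. A blank wild-type cortex alone does not fail the slide.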